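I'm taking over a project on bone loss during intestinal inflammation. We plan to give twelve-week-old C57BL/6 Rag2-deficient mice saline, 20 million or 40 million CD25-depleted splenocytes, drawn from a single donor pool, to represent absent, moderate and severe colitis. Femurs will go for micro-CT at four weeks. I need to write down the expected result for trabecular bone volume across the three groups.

The design uses the amount of a cell mixture as a stand-in for the strength of its effect. A single pool guarantees equal proportions on the day of injection, but the cells then spend weeks dividing, interacting and changing identity. In such systems, the final balance can hinge on how many of each kind were there at the start. A graded input needn't give a graded output.

That alone doesn't tell me the direction, but for this model it is known. The lower dose contains about 3 million conventional CD4 cells and causes severe disease. The higher contains about 6 million, enough to re-establish regulation, provided that B cells and CD25−Foxp3+ cells are present. CD25 depletion removes neither. If bone follows inflammation, my supposedly severe group could have the better femurs, and I might report that worse colitis spares bone.

My prediction, then, is colitis at 20 million and quite possibly none at 40 million, with any inflammatory bone loss greatest at the lower dose. The threshold comes from sparse evidence, so I'll pilot both doses here before booking the scanner. I'll calculate subset numbers from a stain of the pool and measure Foxp3+ cells among blood CD4 cells on days 14 and 28, expecting higher frequencies in protected mice.

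For the main experiment, I'll induce disease with 20 million and drop the severity labels. Since weight gain can conceal colitis, I'll take every colon along with the femurs and analyse bone volume against its histology score.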